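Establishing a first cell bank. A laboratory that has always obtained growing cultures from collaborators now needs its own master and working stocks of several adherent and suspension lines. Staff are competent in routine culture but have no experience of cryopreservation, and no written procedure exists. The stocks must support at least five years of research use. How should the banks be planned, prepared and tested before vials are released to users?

Use a two tier system for each line: a master bank at the earliest available passage, and a working bank expanded from one master vial. Obtain authenticated repository stock where possible, since shared cultures are often misidentified. Otherwise, quarantine the collaborator's culture and check identity and mycoplasma first.

Size the banks from expected use. Starting a fresh culture every two months takes 30 vials over five years, so 10 to 15 master and 40 working vials suit one regular user. Heavier demand is met by making further working banks. Practise on one robust line, and write the procedure from that run:

- Check the freezing container, since models with the same stated rate can cool quite differently. With the intended load, log the temperature in a dummy vial of freezing medium. Going from minus 10 to minus 40°C should take about 30 minutes. If it is much faster, change the container or add insulation and measure again. Then keep the load, starting temperature and freezer position fixed.
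- Grow cells without antibiotics and harvest in log phase at over 90% viability.
- Resuspend in cold complete medium with 10% DMSO, at one to two million cells per 1 mL vial for adherent lines and about five million for suspension lines. Fragile lines may prefer 90% serum, while commercial defined media suit serum free cultures.
- Handle one line at a time, pooling and mixing the cells so that vials are equivalent.
- Within about 15 minutes, place vials at minus 80°C in a container that cools at 1°C per minute. Transfer on dry ice to vapour phase nitrogen the next day.
- Wearing a face shield, thaw rapidly at 37°C, dilute into 10 mL of warm medium, spin at 200 g for five minutes and seed fairly densely.

After a week, test vials from the beginning and end of each fill. Keep the original culture growing until the bank passes these checks:

- Viability is at least 80%, with good recovery at 24 hours and again at about four days, since injured cells can take days to die.
- Morphology, doubling time and any essential phenotype are normal over two or three passages.
- Mycoplasma and sterility tests are negative.
- Identity is confirmed by STR profiling for human lines, or at least species testing for others.

Record each vial's source, passage, date, location and test results. Restrict access to the masters, and keep some in a separate alarmed tank so that one failure cannot destroy a line.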